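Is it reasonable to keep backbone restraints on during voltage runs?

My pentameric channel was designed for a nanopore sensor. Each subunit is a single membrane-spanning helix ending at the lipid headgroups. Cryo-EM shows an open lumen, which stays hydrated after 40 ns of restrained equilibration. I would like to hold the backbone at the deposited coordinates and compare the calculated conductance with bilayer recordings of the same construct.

Yes, go ahead. Such restraints can create false rectification when they trap a bulky extracellular domain with narrow side entrances, which calls for a long unrestrained relaxation first. Your helices end at the headgroups, so both mouths face bulk solution and there are no such entrances to constrict.

Keep your restraints and apply E = V/Lz, where Lz is the box height. Run replicates at several positive and negative voltages, calculate current as net charge moved per unit time, and compare the slope in each direction with your recordings.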